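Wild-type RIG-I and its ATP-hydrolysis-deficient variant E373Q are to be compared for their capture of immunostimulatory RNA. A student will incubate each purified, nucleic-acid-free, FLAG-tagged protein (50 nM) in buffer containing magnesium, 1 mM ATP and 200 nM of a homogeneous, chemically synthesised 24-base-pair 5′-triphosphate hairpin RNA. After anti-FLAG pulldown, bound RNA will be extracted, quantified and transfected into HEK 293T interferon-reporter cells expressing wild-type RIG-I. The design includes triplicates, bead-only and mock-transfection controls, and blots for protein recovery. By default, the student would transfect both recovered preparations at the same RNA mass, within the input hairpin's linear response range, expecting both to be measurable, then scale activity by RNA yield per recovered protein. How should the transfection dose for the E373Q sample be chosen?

If E373Q captures more immunostimulatory RNA, it should yield more RNA per recovered protein. Transfecting equal masses removes that difference from the raw reporter signal, which would be a problem if the analysis ended there. Here, scaling by yield per protein restores it, and working within the linear range makes that multiplication reasonable.

Could a higher score arise without greater capture? With cellular RNA, the proteins might select species of different potency, so the input hairpin would be a poor guide to dose. These proteins are free of nucleic acid, however, and are offered one homogeneous synthetic hairpin, without transcription by-products. Both should recover the same molecule, with about the same activity per unit mass. Extraction removes the protein, so carried-over E373Q cannot signal in the reporter cells.

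ATP retained by the mutant could inflate an absorbance measurement, but one ATP beside a hairpin of roughly 50 nucleotides adds only a few per cent, even if it survives extraction. Free ATP carryover and RNA sticking to the beads would show in the bead-only control, while the blots account for unequal protein recovery.

With 200 nM RNA and 50 nM protein, both variants may approach saturation and give similar yields. That would be a legitimate result for capture under these conditions, and no choice of transfection dose would alter it. Transfecting equal fractions of each eluate would provide essentially the same information while risking a response outside the linear range. Any real difference is expected to lie in yield, with the reporter confirming that the recovered RNA remains active.

The E373Q sample should therefore be transfected at the same RNA mass as the wild-type sample, within the hairpin's linear range, and its activity scaled by RNA yield per recovered protein, as planned.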